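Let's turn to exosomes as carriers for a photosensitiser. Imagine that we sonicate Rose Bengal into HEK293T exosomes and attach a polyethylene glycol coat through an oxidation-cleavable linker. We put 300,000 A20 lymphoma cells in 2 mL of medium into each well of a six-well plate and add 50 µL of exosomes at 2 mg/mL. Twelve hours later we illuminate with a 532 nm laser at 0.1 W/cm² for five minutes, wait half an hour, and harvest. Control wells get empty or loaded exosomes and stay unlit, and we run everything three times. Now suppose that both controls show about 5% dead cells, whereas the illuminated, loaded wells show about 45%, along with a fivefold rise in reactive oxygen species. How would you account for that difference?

I start with Rose Bengal, which absorbs well at 532 nm and efficiently generates singlet oxygen. The light dose is 30 J/cm², ample for photodynamic killing, and the matching unlit controls suggest that the cargo has little dark toxicity.

Neither control sees the laser, so could light alone be responsible? The medium is about 2 mm deep, and if it absorbs roughly 5–10% of the beam, I estimate only 2–3 °C of warming before allowing for heat loss. Five minutes of that would not kill an extra 40% of the cells. Endogenous flavins and porphyrins could generate some oxidants, but they are weak sensitisers at this wavelength and their normal abundance, making them poor candidates for either that much death or a fivefold rise. An illuminated well with empty exosomes would document this, and I would expect it to stay near 5%.

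I therefore attribute the extra 40 percentage points of death to photodynamic action. Excited Rose Bengal produces singlet oxygen and secondary oxidants that damage membranes and proteins, quickly enough to show within half an hour. The oxidants may also cleave the linker, although this comparison does not show whether shedding the coat contributes.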